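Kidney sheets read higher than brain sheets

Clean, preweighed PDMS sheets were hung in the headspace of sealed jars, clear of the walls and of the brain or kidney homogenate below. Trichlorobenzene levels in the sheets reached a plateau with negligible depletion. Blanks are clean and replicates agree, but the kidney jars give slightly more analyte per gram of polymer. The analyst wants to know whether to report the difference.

Check first whether the sheets touched the tissue. Immersed sheets absorb lipid and its contaminants, with uptake varying twofold or more between organs regardless of fat content. Limited evidence puts brain at about half the leaner kidney, so each immersed sheet needs correcting by its own weight gain.

These sheets hung in the headspace, and tissue fats do not evaporate, so no correction applies. Divide the blank-corrected amount by the initial sheet mass as usual, and report the higher chemical activity in kidney with its replicate uncertainty.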